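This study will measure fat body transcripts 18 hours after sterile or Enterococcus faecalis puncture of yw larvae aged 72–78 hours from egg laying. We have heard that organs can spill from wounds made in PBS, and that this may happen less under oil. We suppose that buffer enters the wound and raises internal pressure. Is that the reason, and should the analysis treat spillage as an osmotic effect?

Gut and fat body can indeed escape through punctures made in PBS. Why mineral oil would help is unknown, so we will report extrusion counts without assigning an osmotic cause.

We will try oil first, applying bacteria before immersion. One operator will wound about 30 larvae per medium, alternately and with identical handling. The deciding outcome will be the fraction alive, intact and clotted next day. Low fractions in both will prompt work on technique, and high fractions in both will leave PBS in place. A clearly higher fraction in oil will make it the study's medium.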